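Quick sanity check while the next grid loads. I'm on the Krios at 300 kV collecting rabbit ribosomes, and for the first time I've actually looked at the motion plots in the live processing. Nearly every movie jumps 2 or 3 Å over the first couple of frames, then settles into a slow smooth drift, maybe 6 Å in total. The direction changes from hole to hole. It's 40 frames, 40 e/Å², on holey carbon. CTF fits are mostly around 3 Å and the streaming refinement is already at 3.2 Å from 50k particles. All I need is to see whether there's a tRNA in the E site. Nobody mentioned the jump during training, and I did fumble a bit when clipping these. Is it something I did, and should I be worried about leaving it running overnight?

It's nothing you did, and I would leave it running. A jump of 2 or 3 Å followed by slow, smooth movement is normal beam-induced motion. The first few electrons release stress in the ice and support, and 6 Å in total is unremarkable on holey carbon. The changing direction fits too, because each hole deforms in its own way. A badly clipped grid would more likely give large, persistent drift or unstable focus, and your CTF fits and 3.2 Å map show that things are working well.

Patch motion correction and dose weighting handle most of this, so keep all the frames and leave the settings alone. Particle polishing may recover a little more later, but you won't need it to see a tRNA. As you're loading a new grid, watch its first twenty or thirty movies for similar motion and CTF fits, and check that you have enough targets and disk space before leaving.

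Your real limitation is likely to be E-site occupancy, which is where the extra particles will help. You can look now by low-pass filtering the current map to 5 or 6 Å and comparing it with a fitted mammalian 80S model containing E-site tRNA. Look for the L shape, with its elbow against the L1 stalk. If the density is weak, run focused 3D classification tomorrow without alignment, using four to six classes and a soft mask around the E site and stalk. Judge it in the unsharpened maps first, since sharpening can break up a partly occupied tRNA and make it seem absent.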